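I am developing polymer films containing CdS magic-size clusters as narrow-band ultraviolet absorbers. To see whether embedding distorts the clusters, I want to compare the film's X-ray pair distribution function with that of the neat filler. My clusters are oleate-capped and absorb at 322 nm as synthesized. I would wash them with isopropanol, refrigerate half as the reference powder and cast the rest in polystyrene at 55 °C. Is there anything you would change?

I would change the ligand first. Build the filler from cadmium phenylacetate, because washing oleate clusters can convert some into regular quantum dots. Both specimens could then look too large and crystalline before embedding had any effect. This advantage has not held uniformly across labs, so follow a test portion by absorption through each wash and drying. You want a fixed band roughly 10 nm wide and no growth at longer wavelengths. Try an aprotic antisolvent as well, since alcohol can encourage the 311 nm isomer, and stop washing once free ligand is gone.

Next, give film and reference the same thermal history. Powder can slip to the 311 nm isomer at 15 °C and recover at 50 °C. Comparing a chilled reference with a warm-cast film could make you blame the polymer for a temperature effect. Vacuum-dry quickly, scan both promptly at one controlled temperature, and take their spectra again.

Interpret differences only if both still absorb at 322 nm and neither has sharp correlations beyond about 20 Å.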